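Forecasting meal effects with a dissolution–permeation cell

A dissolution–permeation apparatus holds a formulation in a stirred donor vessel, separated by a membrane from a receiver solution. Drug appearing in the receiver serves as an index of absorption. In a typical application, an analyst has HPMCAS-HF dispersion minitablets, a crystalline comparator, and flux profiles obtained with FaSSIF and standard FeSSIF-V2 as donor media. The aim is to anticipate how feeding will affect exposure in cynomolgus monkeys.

Repeat the fed measurement with separate donors at pH 5.0, 5.5, 5.8 and 6.0, keeping all other ingredients constant. A membrane reports only on the conditions supplied to it. Strong flux at the standard pH of 5.8 leaves most of the fed monkey's reported intestinal range, roughly 5–6, unexplored. Near its lower limit the carrier takes up water but barely dissolves, allowing drug to crystallize before release.

Determine crystalline solubility, Cs, for each donor medium and charge at least about twice that concentration. Record flux and dissolved donor concentration, C, in triplicate for five hours, avoiding vigorous stirring that breaks up gels. Include a separate gastric pretreatment, and examine recovered solids by diffraction.

When C/Cs stays around 1 or less at pH 5.0–5.5 and the comparator shows no pH dependence, report that feeding may depress exposure and postpone the peak considerably. Crystalline residue adds weight to this conclusion, and good flux at 6.0 does not cancel it. Because validation is sparse, establish the actual magnitude by dosing both formulations fed and fasted.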